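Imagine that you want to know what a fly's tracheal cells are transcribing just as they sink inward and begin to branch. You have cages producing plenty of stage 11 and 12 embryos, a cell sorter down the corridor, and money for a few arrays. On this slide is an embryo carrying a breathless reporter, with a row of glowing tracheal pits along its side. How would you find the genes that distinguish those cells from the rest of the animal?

Most of you would sort on that reporter, and the well-read among you would add a midline control. But think about how you looked at the slide. You found the pits and ignored everything else. A sorter can't do that. The breathless enhancer also works in amnioserosa, lateral ectoderm and endoderm, so you collect a mixture, and your control covers just one unwanted ingredient. You might hope for tenfold enrichment of trachealess, but you should expect something like twofold.

So keep breathless for microscopy, and sort on a more restricted enhancer or on two colours that meet only in trachea. Then test your choice, because our knowledge here comes from one reporter and no substitute is guaranteed. Turn up the gain and search entire embryos at both stages. Try loose and strict gates, and use qPCR to compare each fraction with whole embryos, covering trachea, every other glowing tissue and one dark tissue. If the dark tissue lingers, tighten the gate. If another glowing tissue is enriched as strongly as trachea, you need a different label.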